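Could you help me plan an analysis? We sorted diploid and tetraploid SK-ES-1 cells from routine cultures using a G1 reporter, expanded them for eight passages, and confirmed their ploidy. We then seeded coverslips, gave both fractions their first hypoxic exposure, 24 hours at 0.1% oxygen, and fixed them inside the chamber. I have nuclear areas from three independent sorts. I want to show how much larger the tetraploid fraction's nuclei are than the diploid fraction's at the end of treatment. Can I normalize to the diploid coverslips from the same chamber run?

A ploidy label describes cells on the day they were sorted, so its later value depends on their history. Diploids sorted after severe hypoxia can develop enlarged nuclei over subsequent passages in normal oxygen, which makes them a misleading baseline. That concern rests on evidence from one line, and it involves growth after exposure.

Your cells did all their expansion before they first met hypoxia, and you fixed them in the chamber. They never produced reoxygenated progeny. The diploid coverslips from the same run are therefore the right comparison for your question, and you can proceed as follows.

1. Apply one segmentation procedure to all images. Remove fragments, merged objects, and nuclei cut by the image edge, and make sure the size filter keeps large intact nuclei.
2. Pair the diploid and tetraploid coverslips by sort and chamber run. Calculate the diploid median area for each pair.
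3. Transform every area in that pair to log2(area / diploid median). Zero then represents a typical nucleus in the diploid fraction, and one represents twice that area.
4. Choose bin edges from the pooled values and use them for both fractions. Plot proportions so that unequal cell counts do not distort the picture.
5. Calculate the ratio of medians and the percentage of tetraploid nuclei above the paired diploid 95th percentile. As a geometric guide, doubling volume without changing shape raises projected area about 1.6-fold.
6. Show the three sorts individually, and use sorts as your replicates when estimating uncertainty.
7. Include your passage-eight ploidy check, and describe the result as the difference between fractions at the end of a 24-hour exposure.

The images you already have are enough to make this figure.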